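When a measurement combines parts that behave differently, unchanged parts dilute an effect and opposing parts subtract from it.

Dilution occurs when people watch their own hand and a rubber one being brushed together. They can feel touch on both and ownership of both. A wrong-sided rubber hand reduces ownership while touch stays high, so a combined questionnaire score understates the change.

Subtraction occurs when the cerebellum receives alternating current. Neurons downstream often fire in two clusters half a cycle apart, which offset each other in the usual locking score. A histogram of spike timing reveals the strong response that the score misses.

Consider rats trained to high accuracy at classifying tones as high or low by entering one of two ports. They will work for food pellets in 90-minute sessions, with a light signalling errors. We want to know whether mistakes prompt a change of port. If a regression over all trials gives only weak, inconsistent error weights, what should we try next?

Before adding rats, ask whether that regression combines different states. In mice, disengaged periods bring repeated choices of one side and a disproportionate share of errors, enough to turn switching into apparent repetition. In rats this is a suspicion to check. Engaged trials would correspond to the ownership rating, and disengaged ones to the opposing spike cluster, leaving a real adjustment looking feeble or reversed.

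Look for positive error weights that persist across about seven lags, and for repetition that increases through a run of errors. Since trials, unlike questionnaire items, arrive unlabelled, use a latent-state model as the primary analysis. Fit hidden Markov choice models with one to four states and compare them on held-out sessions. If several states predict better, identify the engaged ones by their steep psychometric curves and estimate their error weights separately, without tuning the states to produce switching.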